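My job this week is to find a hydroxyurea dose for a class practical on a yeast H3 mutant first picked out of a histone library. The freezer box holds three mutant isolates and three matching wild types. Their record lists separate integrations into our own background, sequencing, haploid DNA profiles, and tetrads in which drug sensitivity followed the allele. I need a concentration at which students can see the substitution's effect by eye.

What matters in that record is that these are separate integrants, already shown to be haploid, with sensitivity that follows the allele. Had the tube come straight from the library, I would worry that it had diploidized or picked up another mutation, and I would remake it before blaming the substitution. Here only the allele came from the library, and the necessary work has been done. I can run an ordinary dose series.

First, I will streak all six strains from the freezer onto YPD and grow them at 30 °C until I have single colonies. Meanwhile, I will pour YPD plates containing 0, 25, 50, 100, 150 and 200 mM hydroxyurea. I will wear gloves and add the filter-sterilized drug after the agar has cooled to about 55 °C, because heat degrades it.

Next, I will grow an overnight culture of each strain, adjust each to an OD600 of 0.5, and make four successive tenfold dilutions. I will spot 3 microliters of each suspension onto every plate, keeping mutants and wild types together so that differences between plates cannot pass for differences between strains. Once the spots are dry, the plates go to 30 °C, and I will photograph them on days two, three and four.

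I will read the drug-free plate first, so that I do not count general slow growth as drug sensitivity. Then I will choose the lowest dose at which all three mutants clearly trail the controls while the controls still grow well. A gap of about two dilution spots would be easy for beginners to see.

Finally, I will repeat that dose with fresh cultures and a new batch of plates, on the timetable the class will use. If the contrast holds, I will put it in the handout and describe the sensitivity as an effect of the substitution.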